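How can a test overlook something that is plentiful in the tube? One early panel for counting microRNAs, small molecules that regulate genes, can miss the very one that dominates laboratory-grown neurons. The cause is unknown, and the omission makes all the others seem more prominent until a different assay is tried.

A genetic test that melts copied DNA can likewise report one version of a gene when two are present. A small difference where copying starts probably puts one version behind, and it never catches up. Each test reports only what its own chemistry lets through.

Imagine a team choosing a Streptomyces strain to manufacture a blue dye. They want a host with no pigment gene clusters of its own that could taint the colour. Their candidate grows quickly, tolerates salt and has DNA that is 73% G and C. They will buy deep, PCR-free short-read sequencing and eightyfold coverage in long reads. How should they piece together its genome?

This team, too, will be relying on what fails to show up. Popular "hybrid" programs draft a genome from short reads and use long ones mostly to settle the connections. The short reads thus become the filter, and they probably represent some GC-rich regions poorly. An unsuitable host could look clean.

At such extreme compositions, hybrids can lose entire clusters despite abundant data. Because laboratories have had mixed results, the team should check its own strain. It should assemble the long reads by themselves, correct small errors with the short reads, and compare that genome with a hybrid, DNA letter by letter, searching both for clusters. Before declaring any pigment cluster absent, it should also confirm that the raw long reads don't cover that cluster in a strain known to carry it.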